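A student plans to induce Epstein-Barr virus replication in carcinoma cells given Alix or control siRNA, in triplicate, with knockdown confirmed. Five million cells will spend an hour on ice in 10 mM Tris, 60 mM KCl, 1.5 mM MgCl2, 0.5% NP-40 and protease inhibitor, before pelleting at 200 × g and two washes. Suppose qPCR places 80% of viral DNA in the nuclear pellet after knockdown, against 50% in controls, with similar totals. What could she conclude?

The viral DNA starts in the nucleus, and only the packaged portion normally travels to the cytoplasm and then the medium. Your comparison depends on the fractionation preserving that distribution.

An hour in NP-40 could let some DNA escape, while unlysed cells would carry cytoplasmic DNA into the pellet. However, 0.5% NP-40 lyses these cells efficiently, and cold buffer with magnesium and modest salt generally preserves the lamina, which retains capsids and large replicating DNA. Nuclei missed at 200 × g could inflate the cytoplasmic share, but that should affect both groups. To create your difference through incomplete lysis, roughly 60% of knockdown cells would have to stay intact while controls lysed fully. Through leakage, controls would have to lose nearly 40% more of their nuclear viral DNA. Neither is likely, and lamin, tubulin and a host gene measured in both fractions would reveal errors that large.

Virions already secreted also go uncounted. However, blocking only their final release would build up cytoplasmic DNA, the opposite of this result. Similar totals also argue against a major change in replication.

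She could reasonably conclude that Alix depletion causes viral DNA to be retained in the nuclear fraction, with the cytoplasmic share falling from 50% to 20%. This supports a role for Alix in getting viral genomes out of the nucleus. Because qPCR counts packaged and unpackaged DNA alike, locating the defect at capsid egress rather than packaging would take a nuclease protection assay or electron microscopy.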